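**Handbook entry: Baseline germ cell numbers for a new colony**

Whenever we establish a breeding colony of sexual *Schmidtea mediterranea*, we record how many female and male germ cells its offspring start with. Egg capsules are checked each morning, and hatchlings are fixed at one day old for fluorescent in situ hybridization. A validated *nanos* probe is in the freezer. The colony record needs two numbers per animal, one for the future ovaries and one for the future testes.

1. Stain *nanos* and *piwi-1* in separate channels, with DAPI. Expect about 60% of anteroventral *nanos*-positive cells to lack *piwi-1*. These are probably somatic, and including them inflates female numbers roughly 2.5-fold.
2. Count only nuclei surrounded by both signals in single confocal sections, because projections can superimpose *piwi-1*-positive neoblasts.
3. Record anteroventral (female) and dorsolateral (male) totals separately, because only the female region carries the excess.
4. Do not swap in *klf4l*, because it marks only a little over half of the female germ cells at this age.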